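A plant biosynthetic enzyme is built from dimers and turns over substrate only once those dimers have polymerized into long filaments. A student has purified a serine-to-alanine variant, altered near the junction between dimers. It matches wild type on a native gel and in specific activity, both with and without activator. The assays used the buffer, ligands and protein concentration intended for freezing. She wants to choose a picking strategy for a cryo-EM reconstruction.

The choice follows from what generates the measured rate. Let f be the fraction of protein in filaments, and let a and b be the specific activities of polymerized and free dimers. Then

v = fa + (1 − f)b.

For an enzyme whose free dimers work normally, b is close to a, so v hardly depends on f. An interface variant can then look healthy in assays, and even on a native gel, while its grids contain almost nothing but dimers. That is when an altered contact, particularly with reduced thermal stability, calls for picking single particles first.

This enzyme, however, is inactive until it polymerizes. Setting b = 0 gives v = fa. If the substitution leaves a roughly unchanged,

f(variant)/f(wild type) ≈ v(variant)/v(wild type) ≈ 1.

A largely dissociated sample would have lost most of its activity. The rates were also measured under the conditions chosen for freezing, so no dilution separates the assay from the sample applied to the grid.

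The student can therefore take normal activity as evidence of assembly. After routine grid screening, she should trace filaments, classify overlapping segments and refine the helical parameters from the wild-type values.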